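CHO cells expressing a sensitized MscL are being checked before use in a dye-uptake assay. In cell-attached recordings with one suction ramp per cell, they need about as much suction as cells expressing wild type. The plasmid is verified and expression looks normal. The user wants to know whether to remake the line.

Keep cycling the same patch, initially about ten times with recovery between ramps. First responses are often small bursts whose threshold conceals sensitization. Look for larger, smoother currents that stop sharply on release, identifying them blind to construct and pressure. Average their onset pressures within each cell and compare the lines on those values alone. Count patches that never convert, but never substitute their burst thresholds. This advice comes from limited work in neurons, so check that excised CHO patches give matching thresholds before deciding the line's fate.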